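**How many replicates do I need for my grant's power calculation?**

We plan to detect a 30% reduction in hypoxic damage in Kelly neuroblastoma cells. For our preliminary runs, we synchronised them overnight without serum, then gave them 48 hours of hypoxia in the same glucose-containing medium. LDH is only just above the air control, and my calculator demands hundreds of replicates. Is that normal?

Hypoxic cells leak LDH when their ATP spending outruns supply, and protein synthesis is among their biggest expenses. Your synchronisation probably cut that spending enough for glycolysis to cope. You may be powering the study to detect 30% of almost nothing.

Drop the overnight starvation and expose the cells in fresh medium with 10% fetal calf serum, pre-gassed for roughly 15 hours. Don't assume that 1% will do. Serum brings its own LDH, so use 100 × (sample − blank)/(maximum − blank), with medium-only blanks and a Triton maximum per group. Add a 5 µg/mL cycloheximide group, since curbing translation ought to rescue them.

Findings aren't uniform: this was seen in one neuroblastoma line, and some glioma and lung cancer cells fare worse on less serum. Run yours with and without it, alongside air controls, for one, two and three days.

Choose a condition with solid but partial damage. Your target difference is then 0.3 × (hypoxic release − normoxic release). Redo the calculation with that and the standard deviation from independent runs.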